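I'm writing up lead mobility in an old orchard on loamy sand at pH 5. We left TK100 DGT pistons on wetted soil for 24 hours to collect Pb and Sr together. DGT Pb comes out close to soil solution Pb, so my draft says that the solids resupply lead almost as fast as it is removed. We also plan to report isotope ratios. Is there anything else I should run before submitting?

Hold that conclusion until you have a Chelex measurement. The extractant in TK100 is an acid that gives up protons when it captures cations, so your pistons may have liberated much of the Pb they collected. Readings can be about threefold to tenfold above Chelex, and a poorly buffered sand could be near the high end.

1. Prepare fresh portions of soil and expose both resins at the same moisture and temperature for 24 hours.
2. Convert each eluate to a DGT concentration using the recovery for that resin and fraction, then calculate R = cDGT/csolution.
3. If Chelex is clearly lower, write the paper around it. A value near 0.2 would mean limited resupply, reversing your claim. A TK100 value below 1 does not exclude mobilization.
4. Measure the soil's acid buffering and compare pH under the window with bulk pH, because acidification there has yet to be shown directly.

If you cannot repeat the work, present R as an upper limit without rescaling it. Retain TK100 for Sr and the isotope ratios, checking Pb ratios against Chelex if the orchard has mixed lead sources.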